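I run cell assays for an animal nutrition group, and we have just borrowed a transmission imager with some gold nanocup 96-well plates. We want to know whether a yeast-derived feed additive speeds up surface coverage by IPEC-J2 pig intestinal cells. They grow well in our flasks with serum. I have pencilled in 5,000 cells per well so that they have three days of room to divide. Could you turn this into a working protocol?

The images you collect will reflect refractive index changes in a very thin layer above the gold. Cells must therefore lie flat against it, in sufficient numbers, to register well. Serum on bare metal may not achieve that, and 5,000 or even 10,000 cells will probably look sparse. I would start with a positively charged polyethyleneimine (PEI) film and 20,000 cells.

Those conditions suit Caco-2, but reports from other groups conflict, and your line may differ. Spend your first plate comparing PEI with bare gold, poly-L-lysine and collagen IV. Vary PEI across 0–1,000 µg/mL and pick the lowest dose giving a saturated, reproducible signal from healthy cells. Vary cell number too, allowing for actual well area and going above 20,000, since more might be better. Then substitute your values below.

1. Incubate sample and blank wells with 50 µL of sterile PEI at 100 µg/mL for two hours at 37°C.
2. Rinse out the toxic unbound polymer with two changes of sterile water.
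3. Let the wells settle in warm medium containing additive or vehicle. Only now capture the cell-free baseline, as coating and medium each shift the reading.
4. Replace the liquid with 20,000 cells in 100 µL of matching medium, leaving blanks without cells.
5. Photograph the plate at 15-minute intervals for 72 hours.
6. Select the colour channel with the largest response to sucrose standards. Subtract the mean cell-free background from each pixel in each frame, then follow signal amplitude and area covered.

Look for a plateau around day three, although pig cells may keep different time. Trust it once coated blanks prove steady and the images or crystal violet show a complete sheet. Tight junctions need a separate assay.

Include some uncoated or collagen wells with and without additive, because PEI might bind charged ingredients or mask attachment effects. For questions about matrix-specific adhesion, use the relevant matrix coating.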